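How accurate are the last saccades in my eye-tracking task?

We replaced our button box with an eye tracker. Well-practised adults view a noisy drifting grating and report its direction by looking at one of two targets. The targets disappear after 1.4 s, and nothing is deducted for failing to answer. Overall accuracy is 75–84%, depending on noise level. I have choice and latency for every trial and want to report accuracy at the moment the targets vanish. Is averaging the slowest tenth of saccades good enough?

That average includes earlier, better responses, so it will probably be too high. Expect the endpoint to be near 50% at every noise level. People who know a time limit appear to settle for progressively weaker evidence as it nears, even without a penalty. A fixed-bound diffusion model cut off at 1.4 s misses this too, and can overshoot by around 20 percentage points.

1. Count unanswered trials per person and noise level, keeping tracking losses separate. Expect very few.
2. For each person and level, fit single-trial accuracy with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where RT is saccade latency. Require b1 ≥ 0 to absorb premature guesses. Try a grid of breakpoints a and keep the one with the smallest squared error.
3. Evaluate each curve at 1.4 s, convert to a probability, and report the group mean and confidence interval.
4. See whether a steep decline, a near-chance endpoint and rare omissions occur together. Variation in drift between trials also lowers late accuracy, but enough of it to approach chance would leave too many trials unanswered.
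5. Fit a fixed-bound model and a version adding one rising urgency signal to both accumulators. Allow drift variability in each. Estimate the signal's offset and shape, because it need not be the last-moment surge that optimality might suggest.
6. Compare BIC, and also each model's predicted omissions and late accuracy. Late saccades are too rare to affect the likelihood much.
7. Confirm that the latency tail is smooth, since the endpoint is partly extrapolated and assumes gradual change. Run the same regression on simulated fixed-bound data to see whether it falsely reaches chance.

The support comes from practised adults judging motion with about this much time, and not every lab finds the pattern, so let these checks decide for your setup. Don't assume it if the limit is unfamiliar, under a second, often missed or far beyond natural latencies.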